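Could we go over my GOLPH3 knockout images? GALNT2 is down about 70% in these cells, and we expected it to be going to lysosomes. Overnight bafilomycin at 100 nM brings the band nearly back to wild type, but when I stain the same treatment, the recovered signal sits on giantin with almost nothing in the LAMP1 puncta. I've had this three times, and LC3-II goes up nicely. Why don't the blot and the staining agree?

They probably do agree: the blot shows that GALNT2 survives, and the staining shows where. Bafilomycin neutralizes the Golgi and endosomes as well as lysosomes, so it can hold cargo upstream of where it would be destroyed. My best bet is that overnight treatment keeps GALNT2 from leaving the Golgi, so your images don't rule out lysosomal degradation in untreated cells. LC3-II confirms that the drug worked, but says nothing about delivery.

I'd repeat with 100 µM leupeptin plus 10 µg/mL each of E-64d and pepstatin A for 8 and 24 hours, which slows digestion while leaving pH alone. Run vehicle and bafilomycin alongside in both genotypes, and blot and stain each.

- If the band recovers and GALNT2 appears inside LAMP1 rings, your model holds and bafilomycin was probably blocking delivery.
- If the band recovers without puncta, suspect detection. Try saponin instead of Triton, or an antibody to another luminal epitope, and expose for dim puncta.
- If only bafilomycin rescues, digestion may be continuing despite the inhibitors, but also consider pH-sensitive cleavage and secretion. Blot concentrated serum-free medium for a slightly smaller GALNT2 that drops with bafilomycin.

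For a more direct test, isolate lysosomes from both genotypes without bafilomycin, with and without 24 hours of protease inhibitors, since digestion can leave too little to see. Blot for GALNT2 and small fragments, which staining can miss, normalizing to LAMP1 and checking for Golgi and ER contamination.

Before setting that up, check your existing images for giantin compactness and quantify GALNT2 within a giantin mask and a LAMP1 mask that excludes the Golgi, each over whole-cell signal. A bright Golgi can hide a modest lysosomal pool, and perinuclear lysosomes are easily scored as Golgi.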